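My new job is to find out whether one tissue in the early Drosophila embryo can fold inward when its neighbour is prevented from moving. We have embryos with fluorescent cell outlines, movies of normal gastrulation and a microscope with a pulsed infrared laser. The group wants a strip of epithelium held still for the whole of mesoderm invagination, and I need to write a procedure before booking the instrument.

I can cauterize the strip onto the stationary vitelline membrane. The choice that matters most is focal depth. My instinct would be to aim into the apical cytoplasm, but focusing only 2–5 μm below the tissue surface gives an anchor that resists, detaches and lets movement return toward normal. For a lasting hold, I must focus where epithelium meets membrane. Presumably the laser fuses the two, and a deeper focus bonds them poorly.

I will start with a 1,030 nm, 50 MHz femtosecond beam filling the back aperture of a 1.1 NA water objective, with about 200 mW at that aperture and 40 ms exposures. That means less power and longer exposure than for ablation. Different optics will need recalibration.

Next I will find the apical surface, as close to the membrane as possible, and lay a row parallel to the anterior–posterior axis. The egg curves, so I must keep refocusing. I should allow 12–20 seconds for 150 μm.

A brief pilot could fool me. The lateral ectoderm only starts its roughly 35 μm ventral shift about six minutes after ventral cells lose 20% of their apical area. Until then, weak and strong anchors look alike. I will therefore film all of invagination and make kymographs across every row, scoring resumed ventral movement as release on each side separately. Folding after even one side releases cannot show that the neighbour's movement is dispensable.

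With intact anchors, I expect one ventrolateral row to draw the furrow toward it. Paired ventrolateral or mid-lateral rows should permit constriction but block internalization, while rows within roughly 45° of the dorsal midline should generally allow it.

I will count a row as stationary only until it releases, then drop the constraint or stop analysing. If rows let go, I will correct depth first. This rule rests on practical experience without measured failure rates, and tissue can also tear away, so I will verify every embryo.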